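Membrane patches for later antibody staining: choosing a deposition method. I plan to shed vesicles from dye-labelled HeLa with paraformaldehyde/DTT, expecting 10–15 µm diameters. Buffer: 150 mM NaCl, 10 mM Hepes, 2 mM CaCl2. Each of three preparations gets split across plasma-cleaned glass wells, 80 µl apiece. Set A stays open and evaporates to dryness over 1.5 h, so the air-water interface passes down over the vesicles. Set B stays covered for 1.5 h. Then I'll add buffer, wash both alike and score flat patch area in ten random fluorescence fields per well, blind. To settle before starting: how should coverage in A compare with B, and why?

A vesicle becomes a flat patch when its membrane is stretched enough to open, which takes an area increase of only a few percent. Pure lipid vesicles can reach that point just by adhering strongly to clean glass, especially with calcium present. Plasma membrane vesicles carry proteins and a sugar coat that hold the bilayer away from the surface, so they tend to settle and remain intact.

Evaporation supplies the missing force. Once the liquid is shallower than a 10–15 µm vesicle, the interface presses it against the glass. The surface tension of the buffer, roughly 50–70 mN/m, is well above the few to ten mN/m that a membrane tolerates, so the vesicle should open and spread.

The salt also concentrates as A dries, so could osmotic stress be doing the rupturing? Rising external salt draws water out of vesicles and slackens their membranes, which is the wrong direction for bursting them. It might help them adhere, and a few survivors might burst when buffer returns, but both effects would add patches to A. Since I am choosing a deposition method by its yield, neither would alter my choice.

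Set B has the same vesicles, glass and settling time, but its vesicles remain submerged. Most should stay round and either wash away or remain as spheres, which appear as bright rings above the glass and will not count as flat area.

I expect clearly greater coverage in A in all three preparations, mainly because the descending interface ruptures vesicles that adhesion alone cannot. A fully opened vesicle would give a patch about twice its diameter, roughly 20–30 µm across, so A should show scattered patches up to about that size while B shows few. I'll run the comparison as planned and expect to use evaporation for the antibody staining.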